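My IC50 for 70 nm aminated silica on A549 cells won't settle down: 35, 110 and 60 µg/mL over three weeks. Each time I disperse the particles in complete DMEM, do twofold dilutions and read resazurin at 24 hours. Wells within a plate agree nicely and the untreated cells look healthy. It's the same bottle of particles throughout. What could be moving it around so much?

Most likely the particles are aggregating differently each time you disperse them. Aminated silica clumps readily in DMEM, changing how much reaches the cells, and wells sharing one preparation would still agree.

I'd tackle these in order:

- Standardise the dispersion. Resuspend the bottle thoroughly, sonicate an aliquot in water at fixed volume and settings, mix it into serum, then add DMEM. Vortex between dilutions and dose within 15 minutes, always at the same well volume.
- Keep the serum constant. Protein masks the amine surface, so use one lot and the same final percentage at every dose.
- Control cell density. Denser cultures often look more resistant, so fix the seeding number, time before dosing and passage range.

To tell these apart, test three independently prepared dispersions on one plate with the same medium, checking each by DLS if possible. If the curves differ, it's the preparation. If they agree, look at the cells or serum, and include a soluble control such as SDS each week to track cell sensitivity.

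Stock ageing is less likely because your values don't drift one way, but aminated silica does degrade in water, so try a fresh batch if the scatter persists. Also check that each curve reaches a bottom plateau, since incomplete curves give unstable fits. Getting within twofold between runs is a realistic target.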